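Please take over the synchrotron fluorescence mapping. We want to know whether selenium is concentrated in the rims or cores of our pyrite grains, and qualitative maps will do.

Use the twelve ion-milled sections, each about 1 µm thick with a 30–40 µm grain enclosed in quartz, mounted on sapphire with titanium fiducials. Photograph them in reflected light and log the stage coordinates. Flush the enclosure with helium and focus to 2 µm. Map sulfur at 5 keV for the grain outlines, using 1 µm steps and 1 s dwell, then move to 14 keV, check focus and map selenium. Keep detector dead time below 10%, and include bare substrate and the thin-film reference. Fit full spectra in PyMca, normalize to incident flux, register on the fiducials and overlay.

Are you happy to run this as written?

An overlay of maps taken at two energies is meaningful only if both describe the same material in the same place. Sulfur fluorescence escapes from roughly the top few micrometres of pyrite, whereas selenium fluorescence escapes from tens of micrometres. In a thick specimen, buried pyrite could therefore contribute selenium beyond the sulfur outline and create a false rim. These sections are only about 1 µm thick, so both signals sample the full thickness. Any sideways displacement from oblique incidence should be smaller than the beam.

Changing energy can also move or broaden the focus, making one side of a grain look enriched. The plan checks focus and registers on fiducials, which must be visible in both maps. The titanium K edge lies at about 4.97 keV, so a normally calibrated 5 keV beam excites it, as does 14 keV. A 2 µm spot gives fifteen to twenty resolution elements across each grain, enough to distinguish rim from core, although a very narrow rim would be blurred.

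Ion milling may leave some thickness variation, and pixels straddling quartz will contain less pyrite. Boundary mixing affects only the outer couple of micrometres, however, and serious thinning would be evident in sulfur and in the iron signal already present in the 14 keV spectra. Arsenic, a common pyrite impurity, has lines on either side of the main selenium line, but full-spectrum fitting should separate them. Aluminium and silicon emit well below sulfur, helium limits absorption along the path, and the dead-time limit restrains distortion from intense iron fluorescence. The bare substrate and reference help distinguish weak selenium from background. Low concentrations could leave some grains inconclusive, but would be unlikely to produce consistent false zoning.

The risk of a misleading rim or core pattern appears low, because the thin sections and shared fiducials make the two maps comparable. For a qualitative answer, there is good reason for confidence, and the run should go ahead as written.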